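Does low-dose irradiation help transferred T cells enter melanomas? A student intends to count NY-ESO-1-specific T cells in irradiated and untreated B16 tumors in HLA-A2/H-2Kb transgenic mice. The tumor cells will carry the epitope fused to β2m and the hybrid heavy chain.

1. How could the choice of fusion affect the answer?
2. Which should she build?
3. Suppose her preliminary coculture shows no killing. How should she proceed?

1. The usual trimers, using mouse β2m with Y84A or a disulfide trap, provoke no response here from T cells that kill pulsed targets well. She would risk measuring entry into tumors without antigen recognition.

2. She should combine the human β2m leader, human β2m, native Y84 and H74L. The combination works, although the decisive feature is uncertain.

3. Before faulting the receptor, she should compare her line with peptide-pulsed B16 expressing the untethered hybrid, using the same T cells and IFN-γ pretreatment for both. If only pulsed targets are specifically killed, she should fix the construct before irradiating any mice.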